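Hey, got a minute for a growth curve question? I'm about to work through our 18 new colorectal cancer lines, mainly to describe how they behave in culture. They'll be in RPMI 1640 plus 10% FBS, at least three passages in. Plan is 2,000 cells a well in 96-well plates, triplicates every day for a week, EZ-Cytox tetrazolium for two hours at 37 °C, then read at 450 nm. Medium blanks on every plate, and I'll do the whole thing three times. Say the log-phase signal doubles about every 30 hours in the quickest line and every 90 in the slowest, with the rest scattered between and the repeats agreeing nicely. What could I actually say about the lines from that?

Let's put the two extremes side by side. A week is 168 hours, so the quickest line gets about 5.6 doublings, taking 2,000 cells to roughly 100,000, or nearer 55,000 with a day's lag. The slowest gets just under two doublings and reaches roughly 7,000.

Now, what runs out? A well has about 0.32 square centimetres and holds very roughly 40,000 to 80,000 cells, so our fastest line may hit confluence, tire its medium or saturate the colour reading around days five to seven. That would flatten the tail, but we're fitting log phase and have about three doublings before then. The slow line has plenty of room, and its roughly threefold rise should be measurable above the blanks.

We're also measuring dye reduction, which is cell number times activity per cell. A constant difference in activity between lines drops out of the slope. For a true 30-hour line to look like a 90-hour one over four days, its ninefold growth would have to read as twofold, requiring a more than fourfold fall in activity per cell. That's unlikely in subconfluent cells, although smaller drifts could swap close neighbours.

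Could mycoplasma be behind it? It can slow growth and alter dye reduction, and it would reproduce across repeats, so a routine PCR on new lines is sensible. But we'd need heavy, uneven infection to manufacture this whole spread. Nothing here points to that, and 30 to 90 hours is ordinary for new colorectal lines.

So we can say the lines grow at reproducibly different rates, with apparent doubling times of about 30 to 90 hours in RPMI with 10% FBS, estimated by tetrazolium assay. We'd report each fitting window and passage number. These describe net growth in culture, without separating division from death or telling us how fast the patients' tumours grew.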